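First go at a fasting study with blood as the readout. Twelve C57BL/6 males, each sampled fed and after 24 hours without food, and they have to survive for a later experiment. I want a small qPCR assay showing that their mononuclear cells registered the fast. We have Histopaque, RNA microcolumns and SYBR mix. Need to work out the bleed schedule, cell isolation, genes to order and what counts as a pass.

I'd take 100 µL from the saphenous vein into EDTA twice, two weeks apart, with six mice fasted first and six fed first. Bleed two hours after lights-on both times, so fed mice have recently eaten, and fast in clean cages with water and nonedible bedding. Check that your approval covers the fast and roughly 10 to 15% weight loss, and allow two weeks before the later experiment.

Dilute the blood to 500 µL with PBS, layer over 500 µL of room temperature Histopaque (ideally 1083), and spin at 400 g for 30 minutes in a swinging bucket, brake off. Wash the interface once and lyse immediately. Use on-column DNase, elute in 14 µL and expect tens of nanograms. Practise on spare blood first. If recovery is poor, red cell lysis is easier, but retains granulocytes.

Order intron-spanning primers for Srebf1, Insig1 and Scd1, lipid synthesis pathway genes that should fall as insulin drops. Add Fkbp5 for the corticosterone response, and Rplp0 and Hprt as references. Don't rely on the PPARα targets used in humans: in mouse mononuclear cells at 24 hours, Cpt1a and Slc25a20 can stay flat and Plin2 can fall. This varies between labs, so pilot a few pairs to check the direction and that fed expression is high enough to measure a fall. Check for single melt peaks and 90 to 110% efficiency, and process each mouse's samples together.

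I'd call a pass a mean fall in Srebf1, significant on paired ΔCt values, with Insig1 and Scd1 agreeing in direction. Confirm each fast with a ketone meter, and make a smear, since fasting changes the circulating cell mix and can shift expression that way.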